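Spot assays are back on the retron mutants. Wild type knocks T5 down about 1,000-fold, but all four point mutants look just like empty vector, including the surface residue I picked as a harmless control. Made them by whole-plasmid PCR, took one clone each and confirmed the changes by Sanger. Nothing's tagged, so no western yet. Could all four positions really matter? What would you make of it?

They could, but I wouldn't believe it yet. Four complete nulls, including your harmless control, point to a shared construct problem. My first suspect is the template: if it differs from the wild-type prep in your assay, every mutant may have inherited the same defect. Next come separate changes acquired during PCR or cloning. Retron effectors can be toxic, which favours clones that have broken the system, and a Sanger read over the mutation would miss damage to the promoter, msr/msd or effector.

Send all four plasmids, the actual template tube and the working wild type for whole-plasmid sequencing. That should cost around $100 and take a few days, and a digest today will reveal large deletions or insertion sequences. Also check that the mutants and wild type are in exactly the same host strain. Retransform them side by side, then spot tenfold T5 dilutions using the same medium and any inducer.

If they share a defect, remake them from the verified, protective plasmid. If each has different damage, suspect selection against the construct. Move a short mutated fragment into a cut wild-type backbone, grow at 30 °C with expression repressed if possible, and test two independent clones each. Transform these rebuilds directly into the strain where wild type protects, since a cloning strain may not tolerate an active defence system. That may not apply to your retron, so check by putting a wild-type assembly into both strains and sequencing a few clones. In some retrons the RT and msDNA restrain the effector, so a real loss-of-function mutation can be toxic and leave you only suppressors. If the effector keeps breaking, put it under tight inducible control.

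If the sequences are clean and the result repeats, the substitutions probably are responsible. That's unsurprising for conserved residues, and a surface position could contact the effector or msDNA. Revert the control mutation by the same PCR method to confirm that protection returns. Before tagging anything, you can look for msDNA by running an RNase-treated miniprep on a TBE-urea gel with SYBR Gold. Normal msDNA means the RT works and the defect lies later. You'll eventually want a western to exclude instability, but first check that the tagged wild type still defends.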